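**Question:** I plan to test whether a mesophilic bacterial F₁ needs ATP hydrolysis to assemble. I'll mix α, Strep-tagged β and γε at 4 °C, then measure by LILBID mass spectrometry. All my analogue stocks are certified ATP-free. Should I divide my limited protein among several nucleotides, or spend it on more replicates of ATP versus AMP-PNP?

**Best answer:** Contaminating ATP is the usual worry, but your certified stocks cover that. I'd look instead at relying on one modification to remove one activity. Activities share structure, so a second can vanish unnoticed. An influenza polymerase mutation that stops RNA cap binding also weakens a host interaction, which probably explains part of its faster movement in the nucleus.

Your analogue could likewise hinder subunit contacts, and you would blame the lack of hydrolysis, however many replicates you ran.

Divide the protein, because analogues aren't equivalent. In one F₁, AMP-PNP yields at most α₂β₂γε, although ADP and ATPγS support the apparently delicate addition of the third αβ pair. Reports are mixed, so check yours with those three, ATP and no nucleotide. Use 2 mM each of nucleotide and MgCl₂, including during measurement, and score the largest complex separately in each.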